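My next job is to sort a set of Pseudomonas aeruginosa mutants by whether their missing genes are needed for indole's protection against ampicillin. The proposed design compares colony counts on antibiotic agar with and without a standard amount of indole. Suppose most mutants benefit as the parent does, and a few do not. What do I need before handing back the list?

The protected mutants are settled, since their genes aren't strictly needed. The others need more doses. In this species on ampicillin agar, oprM, mexB and ampC mutants look unprotected at one indole concentration although another protects them.

I'll retest my negatives beside the parent, with ampicillin inhibition matched, at zero, standard, lower and higher indole, initially spanning 0.25 to 2 mM. Each count gets divided by its antibiotic-free control, and reproducibly exceeding the zero-indole ratio counts as protection. Persistent negatives also get 0.05, 0.1 and 0.5 mM. I'll list a gene as needed within that range only if nothing protects until the gene is restored.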